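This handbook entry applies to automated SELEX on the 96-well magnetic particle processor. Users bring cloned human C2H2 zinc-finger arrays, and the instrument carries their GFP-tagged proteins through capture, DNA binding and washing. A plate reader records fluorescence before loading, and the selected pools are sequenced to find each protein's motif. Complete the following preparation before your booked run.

1. Produce proteins by coupled wheat germ transcription-translation, allowing 5 µL per well per cycle. About half should give motifs, whereas the large majority fail from human lysate or E. coli systems.
2. Load every expressed sample, because neither brightness nor a correct western band predicts enrichment.
3. Keep human lysate for second attempts or suspected cofactor requirements, since native origin does not ensure success.
4. Include known binders made from matched constructs in each source, and count repeatable motifs, because the advantage is only roughly established.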